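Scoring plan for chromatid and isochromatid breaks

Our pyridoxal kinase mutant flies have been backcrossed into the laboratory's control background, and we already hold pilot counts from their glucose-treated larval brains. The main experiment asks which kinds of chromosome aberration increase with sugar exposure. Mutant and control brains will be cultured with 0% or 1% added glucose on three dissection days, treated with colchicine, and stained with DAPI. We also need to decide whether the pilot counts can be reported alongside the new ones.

All four main groups will receive 1.7 mM tyrosine for the entire culture period. Colchicine alone leaves spindles in about four of every ten mitotic cells in glucose-exposed mutant brains, although it clears them in the other groups. Some of these cells move into anaphase, where we cannot score them. Tyrosine should bring spindle retention down to about two in ten. Pyridoxal phosphate gives a similar improvement, but is unsuitable outside a rescue control because it prevents the lesions we intend to classify.

The medium will be made by dissolving tyrosine in warm 0.7% NaCl, for a final 0.31 mg/mL, and adding 10% fetal bovine serum after cooling. Each day, both genotypes will be placed in 2 mL dishes at 25°C, with or without 1% glucose. A fifth dish will hold mutants with glucose but no tyrosine. Colchicine will go into every dish at 150 minutes, to 10 µM. Hypotonic treatment will begin at 240 minutes, followed by fixation.

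The scoring target is 800 metaphases per condition from no fewer than eight brains. Each brain will yield a value of 100 × aberrations / metaphases, overall and by class. Should fragmentation make lesions uncountable, all conditions will instead be reported as the percentage of cells with aberrations.

To assess arrest, we will note anaphases and immunostain companion brains for tubulin, dividing spindle-bearing mitotic cells by total mitotic cells. This matters because the correction is partial and is documented for a single allele.

The fifth dish will test whether tyrosine leaves breakage unchanged in our background, a point on which support is still thin. Unless it reveals a difference, the pilot counts will be reported as valid, since the known benefit of tyrosine is better spindle removal.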